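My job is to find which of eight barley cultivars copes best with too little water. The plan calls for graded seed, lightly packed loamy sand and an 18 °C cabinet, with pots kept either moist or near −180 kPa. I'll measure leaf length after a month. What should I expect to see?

I'd be turning one dial that moves two things, since a granular medium often gets stronger as it dries. Anything growing through it then meets more resistance just as water becomes scarcer, and its size can't tell me which mattered.

So I expect shorter leaves, but my apparent winner on water might simply be the barley least bothered by hard ground.

Loose loamy sand can go from roughly 0.3 to 1 MPa by −200 kPa. In wheat, 0.75 MPa curbs leaves and tillers despite plentiful water, so such screens may mainly rank responses to root impedance. For barley that's only a suspicion. I'll probe wet and dry pots with a 2 mm penetrometer and look for thickened roots at equal nitrate. Then I'll grow all eight in wet sand, weighted to 0.75 MPa against 0.2 MPa controls, and see whether the same cultivars lose the largest fraction of leaf length.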